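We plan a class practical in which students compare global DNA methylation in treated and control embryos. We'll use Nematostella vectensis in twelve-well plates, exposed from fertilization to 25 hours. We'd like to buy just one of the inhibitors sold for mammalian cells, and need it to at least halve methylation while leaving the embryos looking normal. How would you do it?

Expecting a mammalian drug to have a large, clean effect in an invertebrate is often a gamble, because efficacy and toxicity shift with species and stage. In embryos of the worm Owenia, even the preferred cytidine analog manages only about a 4% loss. But the gamble arises from extrapolating, and your species and exposure window are exactly those in which one such inhibitor is known to meet both requirements.

Order the non-nucleoside DNMT1 inhibitor GSK-3484862. Add it at 5 µM at fertilization, give sibling embryos the same amount of solvent, and collect both at 25 hours. Your students can expect methylation to drop from roughly 12% to 2%, with normal morphology and survival.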